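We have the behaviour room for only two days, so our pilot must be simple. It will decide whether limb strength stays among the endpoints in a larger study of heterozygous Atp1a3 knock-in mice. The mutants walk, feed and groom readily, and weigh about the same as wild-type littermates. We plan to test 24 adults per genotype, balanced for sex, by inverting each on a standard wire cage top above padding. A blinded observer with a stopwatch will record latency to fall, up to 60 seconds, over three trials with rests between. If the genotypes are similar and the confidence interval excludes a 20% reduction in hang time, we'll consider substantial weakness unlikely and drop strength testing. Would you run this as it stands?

The decision rests on whether similar hang times would imply similar strength. Body weight sets the load, but it is comparable between genotypes. Sex is balanced, the observer is blinded, rests limit fatigue, and stopwatch error is small beside a 12-second difference. Inversion is also a stressor and could provoke dystonia in Atp1a3 mutants, but that would shorten hanging and keep the endpoint in the study.

The cage top does more than provide something to grip. Its rigid bars let a mouse hook its paws, spread its weight over four limbs and shift position to relieve tired muscles. Staying on requires only enough force to support body weight, whereas healthy mice can grip with several times that force. A mutant could therefore lose a substantial share of its strength and still hold on, and ready walking, feeding and grooming do not exclude such a loss.

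The 60-second limit then matters, because healthy adults can commonly hang for minutes. If wild types could last 180 seconds and mutants only 90, both would score 60. Scores piled at the limit would also have little variance, producing a narrow confidence interval that excludes a 20% reduction even though true endurance had halved. Testing 24 animals per genotype cannot recover what the cutoff removes, so the rule could discard strength testing in mice that are weak.

Longer trials would help, but 144 trials of up to ten minutes could take 24 hours and would still mix strength with endurance and motivation. Measuring force takes seconds per pull and fits within two days.

The pilot should not run as it stands. Replace the hang with blinded grip-meter measurements on the same mice, averaging three rested pulls each, and drop strength testing only if the interval excludes a 20% reduction in force.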